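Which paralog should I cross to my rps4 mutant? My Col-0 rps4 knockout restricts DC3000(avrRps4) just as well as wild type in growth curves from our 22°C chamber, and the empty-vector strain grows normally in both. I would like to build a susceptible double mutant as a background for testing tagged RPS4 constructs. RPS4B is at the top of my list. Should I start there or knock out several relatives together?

You may already own the background you need. Your crossing scheme assumes that the redundancy is fixed, but Col-0 rps4 can go from wild-type resistance at 22°C to full susceptibility at 24°C. Some of the cooler protection depends on SNC1, a Columbia-specific gene that a search of the closest paralogs could miss.

Before crossing, raise and infect both genotypes at each temperature, one after the other if chamber space is short. Keep light and humidity the same, and put a logger among the rosettes. Score protection as the mean log10 empty-vector count minus the mean log10 avrRps4 count. Experience differs from lab to lab, so repeat this locally before relying on it.

If the mutant loses protection at 24°C while Col-0 keeps it, test your constructs in the single mutant there. If both stay protected, go slightly warmer, remembering that wild type fails by 28°C.

If resistance persists, make separate doubles with SNC1 and RPS4B knockouts. Compare each with its single mutants and wild type at both temperatures.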